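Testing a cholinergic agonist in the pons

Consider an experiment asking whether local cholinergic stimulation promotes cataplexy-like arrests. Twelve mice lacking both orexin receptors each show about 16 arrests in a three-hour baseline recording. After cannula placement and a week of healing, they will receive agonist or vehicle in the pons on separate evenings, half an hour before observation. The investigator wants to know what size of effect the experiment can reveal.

Begin by multiplying the baseline by 0.05, because implantation and vehicle infusion together can almost silence arrests. Control sessions should then average about 0.8 episodes. Twelve mice may reveal a fourfold increase, but will probably miss a doubling and can show hardly any suppression. Calculating from 16 would make all of these look easy.

The multiplier has narrow support, so also try 0.02 and 0.10, and verify it in cannulated pilot mice. Always judge the agonist against vehicle in the same animals, since even a strong response may remain below baseline.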